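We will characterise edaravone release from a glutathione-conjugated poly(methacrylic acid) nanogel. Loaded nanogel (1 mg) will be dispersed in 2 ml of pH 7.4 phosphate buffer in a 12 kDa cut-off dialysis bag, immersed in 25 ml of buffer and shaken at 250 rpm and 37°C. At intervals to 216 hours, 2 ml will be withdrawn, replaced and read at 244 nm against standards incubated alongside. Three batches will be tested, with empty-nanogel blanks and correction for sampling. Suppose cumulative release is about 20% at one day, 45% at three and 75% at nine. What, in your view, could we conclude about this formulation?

Drug must both leave the nanogel and cross the bag before it is measured, so the membrane could in principle set the rate. Edaravone, however, is only about 174 Da, far below the 12 kDa cut-off. From a shaken 2 ml bag, free drug should equilibrate within roughly a few hours. The observed half-release time is between three and four days, so membrane transport would have to be tens of times slower than expected to explain it. A free-drug run would document the lag, which should matter only at the earliest points.

Accumulation in the outer buffer is also unlikely to limit release. Even if the whole milligram were drug, the concentration would be below 40 µg/ml, well under its solubility. Simple equilibration would place about 93% of free drug outside the bag, and sample replacement raises that further.

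Edaravone does oxidise in neutral buffer, which matters over nine days at 37°C. Standards incubated alongside compensate for much of this, while empty-nanogel blanks cover absorbance from the carrier. The correction is imperfect because drug released late has spent less time in solution, so the final percentage is approximate, but this would not turn rapid release into a steady rise over days.

The formulation can therefore be described as giving sustained edaravone release in pH 7.4 buffer at 37°C, with no large initial burst: about 20% at one day, half by three to four days and roughly 75% at nine. The data do not establish the release rate in vivo or that all the released drug remains chemically intact.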